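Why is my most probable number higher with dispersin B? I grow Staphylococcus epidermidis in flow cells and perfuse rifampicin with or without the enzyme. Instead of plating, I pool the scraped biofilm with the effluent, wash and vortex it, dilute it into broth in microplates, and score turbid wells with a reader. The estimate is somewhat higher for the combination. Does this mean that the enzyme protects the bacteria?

You cannot tell yet. A well turns turbid whether it receives one living cell or a whole cluster. Dispersin B can separate clusters that withstand vortexing, raising your estimate even while survivors decline.

Add enzyme-only and buffer-only channels, where a rise with enzyme would suggest dispersal. Then inspect the suspensions you dilute. If aggregation differs, gently sonicate washed samples from all channels until estimates plateau and particle sizes match, checking that this spares a dispersed culture. Judge protection or extra killing only from those matched samples.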